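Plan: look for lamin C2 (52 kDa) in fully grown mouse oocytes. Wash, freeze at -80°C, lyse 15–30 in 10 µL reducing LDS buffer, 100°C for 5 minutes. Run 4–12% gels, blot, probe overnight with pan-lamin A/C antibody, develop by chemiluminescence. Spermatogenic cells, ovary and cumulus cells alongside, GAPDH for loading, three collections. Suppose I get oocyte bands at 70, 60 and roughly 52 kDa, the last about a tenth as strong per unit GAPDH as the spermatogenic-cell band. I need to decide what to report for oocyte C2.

I'd read the 70 and 60 kDa bands as lamins A and C. The third is the right size for C2, and a meiotic lamin is plausible in an oocyte, but a pan-A/C antibody would also recognise fragments of the larger proteins.

Could breakdown explain it? A faint band needs only modest cleavage, so I can't exclude that. Still, freezing healthy oocytes and boiling them directly in LDS leaves little opportunity. A sharp band in all three collections, aligned with spermatogenic C2 and absent from cumulus cells with comparable A/C signal, would make ordinary handling damage unlikely. A weak or blank ovary lane wouldn't worry me, because oocytes contribute so little of its protein.

I'm less willing to interpret the one-tenth figure. GAPDH isn't a common yardstick for these cells: later male germ cells switch towards a testis-specific isoform, while C2 is concentrated in the spermatocyte fraction of the mixture. Either could shift the ratio severalfold. That affects the quantity I could claim, but not detection.

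Provided the cumulus comparison is clean, I'd report that fully grown oocytes contain a roughly 52 kDa lamin A/C-immunoreactive band that co-migrates with spermatogenic C2, consistent with lamin C2 expression. I'd give the tenth only as a GAPDH-normalised signal, without converting it to abundance per cell. For a definitive identification, I'd want an antibody or peptide evidence specific to C2's unique N-terminus, with isoform-specific RT-PCR as support.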